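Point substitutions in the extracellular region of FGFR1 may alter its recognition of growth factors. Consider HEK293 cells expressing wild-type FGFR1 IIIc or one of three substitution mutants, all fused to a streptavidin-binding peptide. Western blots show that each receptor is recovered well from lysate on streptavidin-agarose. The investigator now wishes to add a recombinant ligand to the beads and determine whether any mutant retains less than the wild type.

The most consequential decision is to begin with FGF2. FGF1 is attractive for its broad receptor recognition and lower basicity, but it can attach strongly to the resin itself. Boiling combines resin-bound and receptor-bound ligand in one band, so a defective mutant may look nearly normal.

Capture receptor from the clarified lysate of about two million cells for one hour at 4°C, and rinse with lysis buffer and PBS. Add 5 µg FGF2 to each sample and to an equal volume of empty beads. After another hour in the cold, wash all tubes with lysis buffer containing 0.3% Nonidet P-40 and then with PBS. Elute in Laemmli buffer and blot for both proteins.

Binding = (FGF2 on receptor beads − FGF2 on empty beads) / captured FGFR1.

Trust this value only when the empty-bead band is much weaker than the wild-type band. FGF1 background is sparsely documented and may differ with support, blocking or dose, which incubating ligand with beads alone will reveal. Before claiming equal affinity, titrate FGF2 downward, because 5 µg may saturate mutant and wild type alike.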